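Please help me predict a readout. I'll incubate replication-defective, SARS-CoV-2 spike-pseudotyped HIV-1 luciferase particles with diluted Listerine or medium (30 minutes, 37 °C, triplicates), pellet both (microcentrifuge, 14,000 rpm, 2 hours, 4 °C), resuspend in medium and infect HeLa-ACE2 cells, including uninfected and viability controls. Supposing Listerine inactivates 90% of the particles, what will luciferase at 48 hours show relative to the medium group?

Follow a particle through the protocol. It first spends 30 minutes at 37 °C with the mouthwash's essential oils, surfactant and any ethanol, which can damage its envelope or spike. It has no means of repair, so fresh medium won't revive it. Control particles experience the same warmth and handling, so ordinary decay largely cancels in the ratio.

The particle then remains in diluted Listerine for the two-hour spin, which could add to the inactivation. To halve the surviving fraction again, damage would have to continue at roughly 8% of its warm rate. That is possible, but cooling to 4 °C should substantially slow membrane disruption by a dilute, only partly effective mixture. I'd allow for a somewhat lower signal, with most of the loss still occurring during the warm incubation.

Next it has to reach the pellet. A microcentrifuge at 14,000 rpm gives roughly 16,000–20,000 g, and two hours at that force recovers lentiviral particles well from small volumes. Losses shared by both tubes cancel, and well-diluted mouthwash shouldn't change density or viscosity enough to cause a severalfold difference. Damaged particles may pellet too, but they won't deliver a working reporter.

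Finally, the particle meets the cells in fresh medium. Mouthwash carried over could lower luciferase by harming them, but removing the supernatant leaves only a trace of an already diluted product, and your viability controls would reveal substantial toxicity. Each surviving particle gets one round of infection, so there is no spread that would let the treated group catch up by 48 hours.

I'd expect luciferase at roughly 10% of the medium group, about a one-log drop, after subtracting the uninfected background and provided the inoculum is in the linear range. When reporting the contact time, include the two cold hours as well as the 30 warm minutes.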